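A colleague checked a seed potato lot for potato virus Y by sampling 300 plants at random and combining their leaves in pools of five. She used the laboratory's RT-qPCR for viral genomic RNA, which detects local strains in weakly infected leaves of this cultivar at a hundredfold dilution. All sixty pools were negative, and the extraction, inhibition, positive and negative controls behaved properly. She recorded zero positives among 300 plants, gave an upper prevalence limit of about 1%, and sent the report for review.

Her reading is sound. Negative pools deserve suspicion when the evidence is small RNA sequencing, because that signal depends on the plant's silencing response as well as on the amount of virus. A pool made up entirely of infected plants can then look blank, and a strong library elsewhere gives no detection limit.

Here the assay measures the viral genome directly, so it does not need the plant to have cut that genome into small RNAs. Its sensitivity is also known for weak infections in this cultivar, at a dilution twenty times greater than her pools impose. The controls give no reason to suspect failed extraction or inhibition. She can score the plants in these pools as negative without retesting each one.

With no positives among n randomly sampled plants, the one-sided 95% upper limit is 1 − 0.05^(1/n), or roughly 3/n. For 300 plants that is about 1%, as she wrote. The report can be approved as a statement of detectable leaf infection on the sampling date.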